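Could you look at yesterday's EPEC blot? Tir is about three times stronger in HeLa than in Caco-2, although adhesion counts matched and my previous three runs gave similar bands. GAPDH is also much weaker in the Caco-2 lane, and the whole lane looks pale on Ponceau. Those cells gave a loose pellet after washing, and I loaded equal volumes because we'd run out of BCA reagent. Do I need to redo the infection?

Probably not. From your description, you most likely underloaded the Caco-2 lane by losing part of that loose pellet. Weak GAPDH and pale Ponceau both point to less material, and matching adhesion counts wouldn't reveal a loss during harvest. I wouldn't read this as a real difference against three runs that agreed.

First, quantify the Ponceau signal down each whole lane and divide Tir by it, using an unsaturated exposure. Total protein is a better reference than GAPDH across different lines. If the Caco-2 lane has roughly a third as much protein, that accounts for your result.

If you have lysate left, rerun it with matched loading. Without BCA, you can run 5 µL of each on a gel, stain with Coomassie and adjust the volumes from the lane totals. Bradford also works if your detergent is compatible, though ordinary Bradford does poorly with SDS. Load less HeLa if the Caco-2 sample is too dilute, and include a half and a quarter load of HeLa to check linearity. That rerun also covers the less likely possibility of a local transfer problem, which usually looks patchy on Ponceau.

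Repeat the infection only if you need this replicate and there's too little lysate to rescue it, or if the gap persists with equal loading. If it's unusable, record the pellet loss as the reason for excluding it.

Next time, spin the Caco-2 cells at about 500 g for 5 minutes and leave a little liquid above the pellet, or lyse directly in the well if your protocol allows it.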